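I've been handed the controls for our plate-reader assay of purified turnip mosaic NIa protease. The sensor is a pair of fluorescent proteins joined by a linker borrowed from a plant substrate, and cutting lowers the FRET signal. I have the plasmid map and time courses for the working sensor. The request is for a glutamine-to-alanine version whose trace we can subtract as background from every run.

A rushed control could make every rate too low, because if it is slowly cut I will subtract real activity. My new alanine could provide the small residue that this enzyme likes just after a cut, at P1′. If the original P5 is valine, it would sit at P4 for that cut, one residue upstream.

So I'll write down the altered linker from P8 to P3′ and walk the cut two steps each way, one residue at a time. I'm looking for P4 valine with P1′ alanine, serine, glycine or threonine, even without glutamine. If the upstream register qualifies, I'll put alanine at both P2 and P1 and look again. If none qualifies, one change should do.

The idea comes from one protein in leaves, with no mapped cut, so I need my own check. I'll incubate the original and both mutant sensors with active and inactive enzyme, then look for fragments carrying either fluorophore. High remaining FRET won't satisfy me, since a partly cut sample would still give that.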